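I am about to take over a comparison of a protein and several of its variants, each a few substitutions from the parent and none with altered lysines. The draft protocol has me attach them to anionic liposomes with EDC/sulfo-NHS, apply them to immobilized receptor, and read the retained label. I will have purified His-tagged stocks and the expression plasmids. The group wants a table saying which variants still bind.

What catches my eye is that each variant goes through its own direct coupling before I measure anything. On anionic liposomes, that step can erase the signal of a working viral receptor-binding domain, and unchanged lysines do not prevent it. I don't know whether our protein is susceptible, so a blank well alone cannot earn a "no" in my table.

Since I have the plasmids, I will put the same Avi-tag on every C-terminus. After BirA biotinylation and three buffer exchanges, I will look for a shift on SDS-PAGE, adding threefold excess neutravidin to samples that I have heated and cooled. One streptavidin-liposome batch will supply the whole panel. I will titrate the loading, keep it equal across variants, and include blocker-only wells for each.

Any variant that looks dead under the draft protocol gets an uncoupled receptor ELISA, serially diluted alongside a working variant and detected through their shared tag. Binding by both would point to coupling. Continued failure would send me to folding, aggregation and a fresh preparation. I will order the tagging primers first and fill in the table from the biotin-linked panel.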